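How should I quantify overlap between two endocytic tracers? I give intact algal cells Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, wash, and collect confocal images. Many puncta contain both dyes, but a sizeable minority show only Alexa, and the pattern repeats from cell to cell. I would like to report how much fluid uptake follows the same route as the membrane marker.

**Best answer:** Change the loading before you count. The wall may delay the two dyes differently, so vesicles formed while only one is plentiful at the plasma membrane look as though they took a separate route. That effect would also repeat in every cell.

Chill the cells for ten minutes, then give 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. Cold pauses endocytosis while both diffuse inward, so neither can wait until warming. Wash ice-cold for at least ten minutes, confirm that there are no cytoplasmic puncta, and chase for about 40 minutes at room temperature.

For each cell, divide double-labelled puncta by all Alexa-positive puncta, and compare with warm loading at the same chase time. If the mismatch mostly vanishes, report a probable staining or detection effect. Otherwise, extend loading until overlap plateaus and check detection limits before suggesting sorting.

These conditions come from Chara, so check timing and cold recovery in your species. The wall explanation is likely but unproven.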